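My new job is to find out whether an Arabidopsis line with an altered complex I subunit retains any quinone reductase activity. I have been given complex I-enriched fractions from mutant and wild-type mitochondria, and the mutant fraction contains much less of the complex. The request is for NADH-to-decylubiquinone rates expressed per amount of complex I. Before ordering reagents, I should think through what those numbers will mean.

Plants have alternative NADH dehydrogenases (NDH2), and enrichment does not guarantee their removal. Any carryover could give an inactive mutant a convincing, piericidin-resistant NADH rate. I will order deamino-NADH, which complex I oxidizes and NDH2 hardly touches, and test both donors with and without piericidin to check my own fractions.

Inhibited wild type with deamino-NADH sets my baseline. Only a mutant rate clearly above it gets divided by complex I content. Otherwise I will report the two measurements separately, since correcting for scarce enzyme would just magnify background.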